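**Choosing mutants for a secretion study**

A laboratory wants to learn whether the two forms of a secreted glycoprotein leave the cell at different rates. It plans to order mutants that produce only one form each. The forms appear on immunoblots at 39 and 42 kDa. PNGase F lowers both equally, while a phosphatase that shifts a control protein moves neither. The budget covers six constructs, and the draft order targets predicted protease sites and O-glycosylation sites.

Patterns like this can arise from cleavage or O-glycans, but also from phosphorylation that becomes apparent only after deglycosylation. N-glycans may obscure the shift, or glycans or folding may restrict access to phosphate, even when the enzyme readily acts on a control. All six constructs could therefore target the wrong modification.

Before ordering, test phosphatase on deglycosylated protein. Denature a sample containing protease inhibitors but no phosphatase inhibitors, and counter the SDS with nonionic detergent. Prepare matched reactions with neither enzyme, each alone, and PNGase F followed by phosphatase and its cofactors. Compare the last directly with PNGase F alone.

If only the double digest merges the bands, verify that total signal is conserved and that phosphatase inhibitors prevent merging. Then map candidate phosphosites by mass spectrometry and spend the budget on those. If the pair survives complete digestion, the draft order is better justified, although resistant phosphate and alternative initiation remain possible.

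Evidence on how often separate digests mislead is scant, so let this gel guide the order.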